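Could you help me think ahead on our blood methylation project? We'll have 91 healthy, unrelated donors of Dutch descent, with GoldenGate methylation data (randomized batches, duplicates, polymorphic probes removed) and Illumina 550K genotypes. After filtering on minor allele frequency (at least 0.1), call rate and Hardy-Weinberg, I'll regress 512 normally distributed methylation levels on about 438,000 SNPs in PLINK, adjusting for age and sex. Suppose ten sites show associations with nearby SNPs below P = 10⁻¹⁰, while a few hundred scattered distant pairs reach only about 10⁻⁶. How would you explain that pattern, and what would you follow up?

A scan like this tests every site against every SNP, so 512 × 438,000 gives about 224 million tests. With no true associations, you would expect roughly 224 pairs below 10⁻⁶, but only about 0.02 below 10⁻¹⁰. The Bonferroni threshold is about 2 × 10⁻¹⁰. With 91 donors, reaching 10⁻¹⁰ requires a SNP to explain roughly 40% of the variance at a site, which is plausible for local genetic effects and uncommon for distant ones.

Your ten sites are therefore best explained as real cis methylation quantitative trait loci, while the distant pairs are about what chance predicts. Weaker trans effects may exist, but this sample cannot pick them out.

Could differences in blood cell composition produce the strong hits? A SNP would have to shift cell proportions enormously and also happen to lie beside the affected site, ten times over, which is not credible. Composition mostly adds noise here. You have also addressed the more direct source of false local signals by removing polymorphic probes.

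I would follow up the ten cis sites. Plot methylation by genotype, condition on each lead SNP to look for independent signals, and replicate in new donors using bisulfite pyrosequencing. Then test allele-specific methylation in heterozygotes and association with nearby gene expression. A separate scan restricted to nearby SNPs should find further effects because it involves far fewer tests. The distant pairs do not merit individual follow-up.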